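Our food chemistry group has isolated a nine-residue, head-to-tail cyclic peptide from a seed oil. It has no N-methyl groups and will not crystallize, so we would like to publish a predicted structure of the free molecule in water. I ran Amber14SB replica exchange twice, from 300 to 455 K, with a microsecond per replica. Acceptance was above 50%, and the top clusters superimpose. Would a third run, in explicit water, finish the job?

Spend the time on different protocols instead. A ring this small may leave a conformation only through a concerted flip of adjacent ψ angles, and with Amber14SB that can remain rare at 455 K. Matching runs may simply have met the same obstacle. Different protocols tend to produce different false clusters while sharing the native one, which makes combining them useful.

1. Set up four protocols in generalized Born solvent: Amber96 and Amber14SB, each with replica exchange (eight replicas of 1 μs) and simulated tempering (10 μs, 300–500 K).
2. Drop the first 10% of each and extract the 300 K frames.
3. Make backbone RMSD histograms against one common structure. Within and between protocols, compare each histogram P with the mean Q using JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL(P‖M) = ΣP ln(P/M). Values under 0.05 indicate agreement. Also view F = −kT ln(density) over RMSD and radius of gyration.
4. Merge equal numbers of frames from each protocol and align the backbones.
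5. Retain the coordinate principal components covering 80% of the variance, cluster with HDBSCAN, and report the centroid of the largest cluster.

If your original conformation loses, find the φ, ψ and ω angles that distinguish it and see whether they ever cross and return. Rerun with only the ceiling raised, high enough for repeated crossings. A drop in its 300 K population points to trapping. Separately, change the sampler and put Amber96 ψ terms into Amber14SB. Fault the model's preferences only if it stays dominant despite reversible crossings.

Expect roughly 1 Å backbone accuracy when this works, with occasional failures. Support comes mostly from rigid, designed peptides, so check your natural product against NMR distances if possible. Do not present pooled cluster sizes as equilibrium populations. Explicit water can cost up to a hundredfold more without a dependable gain.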